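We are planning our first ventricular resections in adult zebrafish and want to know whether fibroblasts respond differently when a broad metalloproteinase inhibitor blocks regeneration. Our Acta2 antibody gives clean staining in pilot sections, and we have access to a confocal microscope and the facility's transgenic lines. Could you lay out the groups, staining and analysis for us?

Build the experiment around an independent fibroblast label, because Acta2 can mislead you in both groups. In regenerating hearts, fibroblasts become more numerous and induce postnb and fn1a/b, yet acta2 does not measurably rise. With the inhibitor GM6001, interstitial Acta2+ cells increase but do not carry a col1a2 fibroblast reporter. Counting Acta2 alone would overlook a real response and suggest an unsupported conversion.

1. Choose a col1a2 or tcf21 reporter line, remembering that tcf21 also marks epicardium.
2. Collect uninjured hearts, plus vehicle and inhibitor hearts three and seven days after surgery.
3. Label Acta2, nuclei and an endothelial marker such as fli1a. Endocardium transcribes col1a2 and pdgfra too, and endothelial cells form nearly half of the uninjured ventricle, whereas epicardium and fibroblasts form only 1–2%.
4. Check that vascular smooth muscle stains, then exclude vessel-associated Acta2+ cells.
5. Assign around 650 cells per heart to reporter-only, Acta2-only, double-positive and negative classes.
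6. Calculate the fibroblast share of the signal as double-positive / (double-positive + Acta2-only). It should be near zero, but follow your own counts.
7. Confirm any lack of overlap by lineage tracing or another fibroblast marker.
8. Compare fibroblast abundance, and postnb and fn1a/b expression within fibroblasts, across groups. This is the step that answers your biological question.

Describe any Acta2+ cells scored without co-labelling as being of undetermined identity, and state that their increase does not establish activation. Do not call them "myofibroblast-like" or assume that they contract or make the later scar. An endocardial origin is possible but unproven.

Support for these expectations is limited to single-cell expression data and first-week co-staining with one reporter and one nonspecific drug. Recheck the overlap if you move to later stages, cryoinjury or another way of blocking regeneration. Fibroblasts could still contribute to scarring while remaining Acta2-negative.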